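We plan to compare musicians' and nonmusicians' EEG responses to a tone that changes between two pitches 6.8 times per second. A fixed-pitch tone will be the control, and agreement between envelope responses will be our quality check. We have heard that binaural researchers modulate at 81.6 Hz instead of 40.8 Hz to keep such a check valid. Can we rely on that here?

Changes repeating at 6.8 Hz evoke harmonics at k × 6.8 Hz. Setting k = 6 or 12 gives 40.8 or 81.6 Hz, so neither rate escapes overlap. With interaural phase switching, the measured envelope response exceeds the control's on average at 40.8 Hz, making good data look suspect, but shows no detectable difference at 81.6 Hz. Pitch changes might behave otherwise at either rate.

Pilot 81.6 Hz in both groups, comparing conditions there, at 74.8 and 88.4 Hz, and on nonharmonic noise and rejection rates. Adopt the check if envelope responses agree and stand well above noise.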